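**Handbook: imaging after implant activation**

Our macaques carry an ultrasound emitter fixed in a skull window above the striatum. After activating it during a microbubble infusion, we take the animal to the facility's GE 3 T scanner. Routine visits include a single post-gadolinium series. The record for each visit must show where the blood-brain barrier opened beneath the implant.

Use T1-weighted CUBE, GE's 3D variable-flip-angle turbo spin echo and its counterpart to T1-SPACE.

1. **Run the MPRAGE-type anatomy before contrast.** It serves registration well, but its tissue contrast can obscure subtle leakage.
2. **Start from the T1 CUBE preset, aiming for TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic voxels.** This choice matters most, because the echo train suppresses gadolinium-laden flowing blood. Plain spoiled gradient echo gives an even background but leaves vessels looking like leaks.
3. **Inject 0.1 mmol/kg gadolinium and keep the timing identical across visits.** Enhancement evolves, so establish the delay in pilot scans.
4. **Register the series and contour along the full beam.** Opening can extend beyond the intended depth.
5. **Look for dark large vessels, and review each focus in three planes against the untreated side.** Sluggish veins and choroid plexus may still be bright.
6. **Add a gradient echo series during initial visits, alternating which runs first.** Findings elsewhere are inconsistent, and these Siemens-derived settings need verifying on our scanner.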